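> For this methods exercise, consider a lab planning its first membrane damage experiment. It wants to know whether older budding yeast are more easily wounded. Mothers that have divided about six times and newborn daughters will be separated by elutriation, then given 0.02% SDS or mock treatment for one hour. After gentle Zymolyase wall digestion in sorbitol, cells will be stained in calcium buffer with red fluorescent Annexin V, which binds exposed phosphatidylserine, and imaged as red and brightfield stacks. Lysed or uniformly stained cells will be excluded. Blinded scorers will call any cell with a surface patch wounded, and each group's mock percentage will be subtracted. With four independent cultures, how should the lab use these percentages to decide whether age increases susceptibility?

Subtracting the mock percentage works if a patch means the same thing in both groups and both have similar room to increase. Scorer bias is reasonably handled by blinding, and four cultures allow a paired comparison. Damage from elutriation or digestion alone should appear in the mocks, so that is not my main concern.

What else distinguishes these cells? A mother that has divided six times carries about six bud scars, while a newborn has only a birth scar. From general yeast biology, bud scars are rich in chitin, resist Zymolyase and mark places where the membrane was remodelled during division. They could retain exposed phosphatidylserine or trap the probe, giving patches without any fresh wound. I cannot be sure they will, but red and brightfield images would not reliably tell you.

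Would the mock remove that background? Not when a single patch makes the whole cell positive. Suppose 80% of mothers and 10% of daughters start with patches, and SDS wounds half of each group. They would reach 90% and 55%, giving increases of 10 and 45 points despite identical susceptibility. Dividing by the initially negative fraction repairs that arithmetic, but becomes unstable near the ceiling. It also fails if SDS makes scars more accessible to the probe, which could instead make mothers look more vulnerable.

The exclusions matter too. If older cells more often progress to lysis or uniform staining, discarding them removes the strongest evidence of susceptibility. I am therefore confident that the proposed percentages alone could mislead in either direction, however well they replicate.

The lab should not decide from them as they stand. Add a spectrally separate chitin stain, such as calcofluor, and count patches on and away from scars separately, expressing the latter per unit of surface because mothers are larger. Keep cell loss and uniform staining as a separately reported outcome. Conclude that mothers are more easily wounded if SDS consistently adds more patches away from scars across the four paired cultures, and unequal cell loss cannot explain the difference.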